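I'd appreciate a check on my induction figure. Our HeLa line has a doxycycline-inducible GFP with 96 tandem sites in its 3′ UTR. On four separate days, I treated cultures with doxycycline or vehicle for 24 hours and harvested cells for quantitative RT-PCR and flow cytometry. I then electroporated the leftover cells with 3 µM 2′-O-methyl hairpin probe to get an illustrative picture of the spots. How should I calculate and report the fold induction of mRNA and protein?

The standard analysis is right here. Micromolar loading of such probes can elevate a tagged message and its protein, which matters when expression is measured in cells that have been living with the probe. You harvested your measurement samples before electroporation, so it cannot have affected them.

For RNA, average the technical replicates and calculate ΔCt = Ct(GFP) − Ct(reference gene). Subtract the same day's vehicle ΔCt from the doxycycline ΔCt to obtain ΔΔCt. Fold induction is 2^(−ΔΔCt), provided both assays amplify at close to full efficiency and the reference gene is stable.

For protein, gate live single cells, subtract the median fluorescence of parental HeLa cells from each sample's median, and divide treated by vehicle. If the vehicle signal is barely above background, give the corrected intensities, because the ratio will be unstable.

Treat the four days as your replicates. Plot each value with the geometric mean and a confidence interval calculated on the log scale. Include the picture as an illustration, with its loading conditions in the legend.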